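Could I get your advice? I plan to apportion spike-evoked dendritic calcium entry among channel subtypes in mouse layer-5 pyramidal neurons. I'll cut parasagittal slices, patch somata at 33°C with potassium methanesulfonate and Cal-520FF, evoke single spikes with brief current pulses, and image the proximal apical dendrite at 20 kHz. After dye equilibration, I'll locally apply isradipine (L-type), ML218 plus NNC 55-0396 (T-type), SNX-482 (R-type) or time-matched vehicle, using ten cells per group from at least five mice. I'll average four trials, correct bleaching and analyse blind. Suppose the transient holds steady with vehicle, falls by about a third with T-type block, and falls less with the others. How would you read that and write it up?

Several things support treating those reductions as real. A steady vehicle response argues against rundown, continued dye loading and application artefacts. Cal-520FF has low affinity, so saturation by a single spike is unlikely, and fast imaging limits the influence of clearance on the peak.

Turning the reductions into channel shares requires more, because the dendrite must experience the same voltage waveform with and without each drug. Vehicle cannot establish that, and neither can an unchanged somatic spike. SNX-482 is the particular concern, since it also inhibits Kv4 A-type potassium channels at concentrations used to block R-type channels. These potassium channels restrain the backpropagating spike. A taller or broader dendritic spike could admit extra calcium through the remaining channels, concealing much of the lost R-type entry. The smaller fall with SNX-482 therefore need not mean a smaller contribution. Reduced activation of calcium-dependent potassium channels could cause similar compensation with any of the blockers, though findings on whether calcium channel block reshapes the spike vary from lab to lab.

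The T-type result could also overstate that channel's share if the cocktail weakens backpropagation or partly inhibits high-threshold channels, as NNC 55-0396 may at high local concentrations. Isradipine block is voltage dependent and may be incomplete at rest. N-type and P/Q-type channels are untested, so the percentages would not form a complete budget in any case.

I would write: “Combined ML218 and NNC 55-0396 reduced the spike-evoked proximal dendritic calcium transient by about a third, consistent with a T-type contribution.” Report the other reductions as net drug effects too, without ranking the subtypes or calling R-type entry minor. The one experimental addition I would make is to record the dendritic spike at the imaging site before and during each drug, starting with SNX-482. I am fairly confident that waveform changes put the ranking at risk, but unsure how large they will be this close to the soma.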